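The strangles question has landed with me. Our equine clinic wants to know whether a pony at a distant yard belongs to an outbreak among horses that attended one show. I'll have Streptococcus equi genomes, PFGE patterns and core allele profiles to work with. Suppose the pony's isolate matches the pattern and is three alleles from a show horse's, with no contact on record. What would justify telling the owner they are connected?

Three alleles wouldn't justify it. In Listeria monocytogenes ST5, unlinked PFGE matches can be nearer to outbreak isolates than some of those are to each other, and cutoffs, core genome UPGMA and minimum spanning trees can make them look like members. That is a different organism, but I'll treat the error as possible here.

My real task is finding the edge of the clade. I need the cases, unrelated pattern matches, an outgroup of the same sequence type, and source isolates from the show stables, aiming for fifty. I'll run neighbor joining on assembly-based or summary calls, skipping missing loci pairwise, and won't lean on assembly-free calls alone.

Running UPGMA beside it costs little. If the trees conflict, or three alleles falls within the outbreak's own range, the core data can't settle this. Either way, I'll confirm with a whole-genome SNP phylogeny and ask about shared dealers and transport.

I'll tell the owner the pony is part of the outbreak only if it sits inside the confirmed clade and the movement history fits.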